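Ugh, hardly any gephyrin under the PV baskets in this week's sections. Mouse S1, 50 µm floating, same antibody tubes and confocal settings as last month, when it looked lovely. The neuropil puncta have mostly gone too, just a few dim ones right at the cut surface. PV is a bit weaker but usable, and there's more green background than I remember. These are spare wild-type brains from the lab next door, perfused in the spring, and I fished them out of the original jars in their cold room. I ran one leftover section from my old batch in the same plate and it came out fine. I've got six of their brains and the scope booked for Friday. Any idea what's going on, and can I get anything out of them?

Those brains are almost certainly overfixed, probably because the original jars still contain PFA. Months of crosslinking would mask gephyrin, weaken PV and raise green autofluorescence, and your good control section clears the reagents and scope. Ask what's in the jars and move the brains into PBS with 0.02% azide today. If they were already in buffer, ask about postfixation time and glutaraldehyde.

Antigen retrieval has a reasonable chance, though recovery may be partial. I'd try this before Friday:

1. Take a few sections from one or two brains and compare 10 mM citrate at pH 6 with Tris-EDTA at pH 9, each for 30 minutes at 80°C. Let them cool in the buffer before washing.

2. Give another set pepsin, about 0.15 mg/ml in 0.2 M HCl at 37°C, for 5 or 10 minutes. It often exposes postsynaptic proteins when heat fails. Wash well and handle gently, as the sections become fragile.

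3. Stain these alongside an untreated section and one from your old batch, with 48 hours in primary if time allows. Include a retrieved section without primary. If there's only time for one round, run all six brains through each condition now.

4. Move gephyrin to a far-red secondary to escape the green background. If that's insufficient, try TrueBlack or 0.1% Sudan Black in 70% ethanol, checking that it doesn't add far-red haze.

Success means crisp puncta returning both under the baskets and in the neuropil, at a steady density several microns into a z-stack. Check that PV survived the treatment too.

Even then, I wouldn't pool counts or intensities with last month's, because fixation will affect the numbers. If the puncta stay confined to the surface, keep these brains for PV cell counts or try VGAT or Syt2 for perisomatic boutons. For quantitative gephyrin, use any remaining old sections on Friday and perfuse fresh mice with a 1 to 2 hour postfix.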